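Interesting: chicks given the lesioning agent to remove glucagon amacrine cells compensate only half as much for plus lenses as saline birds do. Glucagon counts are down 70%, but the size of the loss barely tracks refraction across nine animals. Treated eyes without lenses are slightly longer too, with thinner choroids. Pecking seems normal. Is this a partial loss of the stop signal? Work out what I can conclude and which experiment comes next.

A weakened stop signal is plausible: glucagon restrains chick eye growth, and longer eyes with thinner choroids fit. So far, though, you can conclude only that the treatment impairs compensation. Collateral retinal damage or direct injury to the pigment epithelium or choroid could do the same. Nine similarly lesioned birds give little power for a correlation, and normal pecking is weak reassurance, especially with one untreated eye.

I'd make glucagon rescue the next experiment, after two quick checks:

1. Recalculate compensation against each group's own no-lens eyes, since faster baseline growth could explain part of the deficit.
2. Examine existing tissue for layer thinning and damage to ganglion cells, horizontal cells, photoreceptors, other amacrines and pigment epithelium. Lower the dose if you find any. Count glucagon cells regionally, since an average could hide the relevant loss.
3. Cross lesion or saline with plus lens or no lens, and daily intravitreal glucagon or vehicle. Pilot the dose, then start with eight to ten birds per group, measuring refraction, vitreous depth and choroid at baseline, one day and four days.

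Restored lens-specific compensation would suggest glucagon is permissive. Equal slowing with and without lenses shows the eye can still respond, consistent with a missing signal but not proof. If rescue fails, suspect downstream damage. A glucagon antagonist in intact eyes provides the independent test.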